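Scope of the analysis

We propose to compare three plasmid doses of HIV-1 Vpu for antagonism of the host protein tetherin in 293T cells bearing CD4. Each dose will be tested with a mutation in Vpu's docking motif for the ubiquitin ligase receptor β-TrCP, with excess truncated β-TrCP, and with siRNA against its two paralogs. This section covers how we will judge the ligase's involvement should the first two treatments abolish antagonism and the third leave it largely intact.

Such data come from treatments that reach different things. Mutation and truncated receptor deny access to the motif, whatever normally binds there, while siRNA reduces the ligase without eliminating it. The pattern will thus establish a motif requirement and leave the ligase question open. It occurs in 293T cells even though, in the related 293FT line, removing both paralogs cuts antagonism to around the mutant's level. Published outcomes are mixed across labs, which calls for a local test.

We will quantify what persists after knockdown, then attempt a double knockout with β-TrCP2 complementation. For every dose and cell background, we will compute R = readout with Vpu ÷ readout with empty vector, followed by D = R(wild type) − R(mutant), with a confidence interval. Using D keeps motif-independent activity out of the verdict.

A clear wild-type advantage in verified knockouts will be read as support for a motif function outside the ligase. If wild type declines until D is near zero, and complementation restores it, we will report ligase dependence in this line.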